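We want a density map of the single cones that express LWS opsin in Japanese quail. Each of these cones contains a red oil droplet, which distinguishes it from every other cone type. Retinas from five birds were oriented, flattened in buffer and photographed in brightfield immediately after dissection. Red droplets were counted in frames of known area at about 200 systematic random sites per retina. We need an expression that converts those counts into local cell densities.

Let D be the true density and A the frame area in mm². A frame initially holds DA cones on average. If a fraction s survives preparation and a fraction p of the survivors shows its marker, then, with tissue area unchanged, the expected count is

E(n) = DAsp.

Thus n/A estimates Dsp. After wholemount in situ hybridization, s can apparently fall below one, as can p, and both may vary from place to place. Densities then drop and peaks can shift. More frames cannot remove that bias, which is why one would identify the cone type with the probe and count it in an unhybridized retina.

These quail retinas, however, went straight from dissection into buffer and under the microscope. They underwent no hybridization, so s is effectively one in intact tissue. The droplet is a natural part of each target cell, so p is also effectively one. The estimate reduces to

D = n/A.

Use the existing counts as they stand. Divide each by its frame area, smooth with a Gaussian kernel matched to the site spacing, and read the peaks from that map.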